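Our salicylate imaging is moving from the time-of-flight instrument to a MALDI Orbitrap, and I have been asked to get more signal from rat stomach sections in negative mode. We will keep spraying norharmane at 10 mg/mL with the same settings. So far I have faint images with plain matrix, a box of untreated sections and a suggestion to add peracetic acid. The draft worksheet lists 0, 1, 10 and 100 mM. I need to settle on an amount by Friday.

These ions come from crystals formed on tissue, whichever analyzer counts them. Near 5 mM peracetic acid, the crystals become fine and even, and signal rises. Since 1 mM does little and 10 mM is already worse than nothing, that worksheet would skip the benefit. I'll spray 0, 2, 3.5, 5 and 7 mM over triplicate salicylate spots on stomach, divide m/z 137.02 intensities by the control, and inspect the coating under polarized light. The exact peak is uncertain, so I want uniform crystals and a gain beyond scatter, with ties going lower.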